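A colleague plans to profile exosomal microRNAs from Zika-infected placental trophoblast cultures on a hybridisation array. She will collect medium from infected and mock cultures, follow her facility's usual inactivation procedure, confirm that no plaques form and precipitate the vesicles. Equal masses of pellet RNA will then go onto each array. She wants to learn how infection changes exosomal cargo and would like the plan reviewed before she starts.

The plan needs a direct test for viral RNA. A sample that forms no plaques can still contain it, and any that precipitates could be counted as cargo or contribute to the RNA mass loaded.

With one West Nile strain in A549 medium, heating alone removes detectable infectivity but leaves RNA traces. Including RNase A during heating makes the pellet negative by endpoint RT-PCR. That is worth trying here, although it has not been established for Zika or trophoblasts. Langat and hepatitis C RNA are reported to travel inside vesicles, and Zika RNA in that position might escape digestion. She should run this pilot first.

1. Clarify a single infected harvest at 5,000 × g for 1 hour at 4°C.
2. Divide it equally and add RNase A to each portion at 1 U/mL.
3. Heat one portion at 56°C for 30 minutes while holding the other at 37°C. The unheated portion remains infectious.
4. Spin both at 3,000 × g for 15 minutes at 4°C, then precipitate the supernatants identically with ExoQuick-TC.
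5. Keep the heated material contained until a plaque assay confirms inactivation.
6. Add equal amounts of spike-in RNA at lysis, and extract the RNA.
7. Run RT-qPCR for Zika RNA and two or three host vesicle microRNAs, normalising to the spike-in.

The host measurements matter because the share of vesicles and cargo that survives treatment is unknown. Her mock comparison would miss damage that affected every sample, whereas the unheated portion can expose losses caused by heating.

If Zika RNA persists after heating, or the microRNAs drop sharply or by differing amounts, she should try a gradient or antibody separation. If Zika RNA appears only in the unheated portion and the microRNAs are comparable, she should adopt the treatment for infected and mock media alike, and hybridise only preparations that test negative for viral RNA.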